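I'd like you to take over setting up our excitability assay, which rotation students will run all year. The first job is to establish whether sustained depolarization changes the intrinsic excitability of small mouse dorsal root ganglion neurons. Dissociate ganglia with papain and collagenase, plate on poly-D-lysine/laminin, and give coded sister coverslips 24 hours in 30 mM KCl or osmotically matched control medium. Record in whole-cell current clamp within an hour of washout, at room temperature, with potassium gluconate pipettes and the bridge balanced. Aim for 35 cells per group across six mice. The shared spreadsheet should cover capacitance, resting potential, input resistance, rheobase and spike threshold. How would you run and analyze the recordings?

A day in 30 mM KCl should depolarize these neurons substantially, and the matched medium accounts for the added osmolarity. The direct effect of potassium disappears within minutes of washout, whereas adaptations involving channel expression should largely outlast the recording hour. The gluconate junction potential, roughly 15 mV, shifts both groups equally, and bridge balancing handles the voltage error during current injection. None of these calls for a change.

The larger risk lies in what gets measured. All five spreadsheet entries describe the cell at or below its first spike. Small dorsal root ganglion neurons are a mixed population, with some firing once during a sustained stimulus and others firing trains. Repetitive firing depends on sodium channel recovery and slowly activating potassium currents, which can change with little effect on rheobase or threshold. Treatment could therefore turn repetitive firers into single firers while the spreadsheet showed almost nothing. If students stop stimulating at the first spike, that information could never be recovered.

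Cell diversity could also matter if treatment changed which neurons were available to patch. Sister coverslips provide comparable starting populations, and capacitance offers a partial check on sampling. Restricting analysis to one firing type would be a poor remedy, because firing type may itself respond to treatment.

The culture and recording conditions can stand, with one addition: measure repetitive firing in every cell. Record resting potential, obtain input resistance from small hyperpolarizing steps, and find rheobase and threshold with fine depolarizing increments. Then deliver one-second steps at one to four times rheobase, logging injected current, spike count and single or repetitive firing. Compare the original measures, spike counts and proportion of repetitive firers between treatments, accounting for mouse. Whether firing patterns will shift is uncertain, but it is fairly clear that omitting them risks a misleading negative result.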